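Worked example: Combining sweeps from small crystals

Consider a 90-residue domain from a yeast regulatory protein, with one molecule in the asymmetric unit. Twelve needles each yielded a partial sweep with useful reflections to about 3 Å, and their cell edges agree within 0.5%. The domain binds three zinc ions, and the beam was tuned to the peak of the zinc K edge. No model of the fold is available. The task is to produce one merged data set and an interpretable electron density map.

Begin by estimating the anomalous signal, because its size determines how much the merging method matters. When dozens of sulfur atoms provide the only signal, Bijvoet differences are about 1%. Residual errors from conventional scaling can conceal them even at high multiplicity. In that situation, merge all the data in phenix.scale_and_merge, which scales locally and weights data sets to preserve anomalous differences, before blaming the crystals.

This domain has three zinc ions among roughly 700 non-hydrogen atoms, measured where zinc has an f″ of about 4 electrons. The expected differences are around 5%, so ordinary scaling residuals are small by comparison. The standard procedure applies.

1. Integrate each sweep, and use POINTLESS to establish the symmetry and put all sweeps on the same indexing convention.

2. Scale and merge in AIMLESS, keeping Friedel mates separate.

3. Inspect the statistics by batch and by crystal. Remove badly damaged frames and any crystal that is truly non-isomorphous, then scale again.

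4. Check anomalous completeness, since partial sweeps can leave one member of a pair unmeasured. Check also that the half-set anomalous correlation is clearly positive at low resolution.

5. Run SHELXC and examine d″/σ, the mean anomalous difference relative to its uncertainty. Pure noise gives about 0.8. Set the initial search cutoff where the value falls to about 1.3.

6. Ask SHELXD for three zinc sites. Plot CCall against CCweak, and look for a group of trials that stands above the rest.

7. Calculate phases and run density modification for both hands of the substructure. Choose the hand that gives connected protein density and a clear solvent boundary.

8. Build and refine the model, checking that each zinc has chemically sensible ligands.

With a signal of this strength, the AIMLESS merge can be carried straight through to model building.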